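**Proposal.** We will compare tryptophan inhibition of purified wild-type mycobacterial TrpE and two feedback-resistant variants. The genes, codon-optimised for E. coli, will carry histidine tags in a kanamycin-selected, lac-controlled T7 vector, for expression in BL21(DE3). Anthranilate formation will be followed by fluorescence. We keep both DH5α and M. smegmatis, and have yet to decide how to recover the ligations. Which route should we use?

**Review.** Rare codons often raise concern with mycobacterial genes, but yours are already optimised. More interesting is that two of the enzymes ignore their end product, and such enzymes can upset the metabolism of whichever cell carries them. Behind the constitutive hsp60 promoter, these variants can be unobtainable in DH5α, probably through toxicity, and their ligations should go straight into mycobacteria.

That harm requires the enzyme to be made during cloning, however. Your promoter needs T7 RNA polymerase, which DH5α lacks, so the genes will stay essentially silent. Transform all three ligations into DH5α, select on LB with kanamycin, and sequence a few minipreps of each. Then move the confirmed plasmids into BL21(DE3) and induce as usual.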